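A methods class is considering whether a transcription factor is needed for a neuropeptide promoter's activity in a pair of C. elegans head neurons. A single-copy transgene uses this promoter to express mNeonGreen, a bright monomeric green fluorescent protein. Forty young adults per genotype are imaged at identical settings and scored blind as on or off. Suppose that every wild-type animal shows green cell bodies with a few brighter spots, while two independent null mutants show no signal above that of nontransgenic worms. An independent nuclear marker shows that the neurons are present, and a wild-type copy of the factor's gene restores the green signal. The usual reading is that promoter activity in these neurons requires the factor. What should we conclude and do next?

Let's see whether darkness could mean anything here other than a silent promoter. A fluorescent reporter works when the cell is there, the protein folds and stays where we look, and the transgene is capable of being expressed.

The cells could have died or never formed, but the independent nuclear marker finds them. The transgene could have been lost or silenced, which is a familiar nuisance with repetitive arrays in worms. This one is single copy, though, and restoring the factor restores the signal. Together with two independent nulls, that rescue also makes a background mutation very unlikely.

What about those brighter spots? If we were imaging a tagged neuropeptide, they might be secretory vesicles, and signal could disappear through altered packaging or release. But as described, the promoter simply drives mNeonGreen, with no peptide or secretion signal attached. The spots might be small accumulations of protein, which could complicate a measurement of intensity. We are only scoring on or off, and the whole cell body is green, so their identity doesn't change any score. Autofluorescence doesn't explain the result either, given the comparison with nontransgenic worms.

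Could the mutants make the protein but destroy it or prevent it from fluorescing? That is formally possible, but mNeonGreen needs no cell-specific partner to mature, and nothing here suggests a defect that would erase it completely. Weak residual transcription could escape detection, so we should word the claim in terms of detectable activity. Blind scoring at identical settings, with forty animals per genotype, leaves little room for observer bias or chance in such a stark difference.

The factor might act through another regulator, or by establishing part of these neurons' identity. Either would still make it required, and the class hasn't claimed direct binding.

So I'm confident in the usual reading. Detectable activity of this promoter in these neurons of young adults requires the factor, and the class can write that up as it stands, with no further control needed.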